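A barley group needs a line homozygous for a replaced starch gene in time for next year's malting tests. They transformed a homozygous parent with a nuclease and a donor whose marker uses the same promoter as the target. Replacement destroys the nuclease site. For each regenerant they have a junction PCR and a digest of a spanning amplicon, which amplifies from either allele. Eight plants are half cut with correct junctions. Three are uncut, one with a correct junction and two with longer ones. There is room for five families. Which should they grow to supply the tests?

Heritable replacement is favored by strong, early cutting, and a nuclease that active tends to destroy the site on both chromosomes. When one allele is replaced, the other has therefore often been mutated by end joining.

**1. Which five families should they grow?**

They should grow all three uncut plants' families, including the two with long junctions, and then two from half-cut plants. A long band can mean donor inserted into donor, but it can also mean true targeting with end joining on that side.

To confirm the ranking, check that parental amplicon digests completely, then score cut signal divided by total signal as roughly 0, 50, 75 or 100%. Plants near zero with any junction come first, and mostly or fully cut plants come last.

**2. Why could relying on the eight apparent heterozygotes leave them with nothing to malt?**

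This donor carries the target's promoter, so it can recombine with itself or another copy, form the junction and integrate elsewhere. That junction is real DNA and passes controls for template switching. Ectopic targeting and changes that miss the germline can also produce this pattern. The group should map its primers against the whole transferred DNA, including the marker.

**3. What must happen before they multiply seed?**

They should self each candidate and genotype about twelve offspring, or more if chimerism is suspected. A nonchimeric heterozygote gives at least one replacement homozygote with probability 1 − 0.75^n, or 97% for twelve. Using a PCR specific to the original allele, they find offspring that lack it but keep the junction, then sequence the spanning product to confirm that only the donor-derived allele remains. A junction segregating independently of the target lies elsewhere. Both ends need DNA blotting and long-range PCR.

Malting dates should wait for these results, because the ranking has little evidence behind it and end joining alone can destroy both sites.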